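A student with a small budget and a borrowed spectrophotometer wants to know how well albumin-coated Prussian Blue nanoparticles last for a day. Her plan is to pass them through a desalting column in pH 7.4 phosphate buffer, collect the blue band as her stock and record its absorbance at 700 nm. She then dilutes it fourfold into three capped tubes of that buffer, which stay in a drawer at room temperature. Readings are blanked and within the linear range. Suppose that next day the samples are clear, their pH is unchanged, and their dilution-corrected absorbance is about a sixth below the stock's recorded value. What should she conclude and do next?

A loss of about a sixth in a day is chemically plausible for Prussian Blue at pH 7.4. Hydroxide slowly attacks the iron–cyanide lattice, and phosphate can assist by binding ferric iron, which removes the charge-transfer absorption near 700 nm. Albumin helps keep the particles dispersed but does not seal them against small ions. An unchanged pH is compatible with this reaction, since the buffer would absorb the small change involved.

The obvious artefacts fit poorly. Material retained or diluted on the column cannot explain the drop, because the reference reading was taken on the collected stock. That stock was already in the same buffer, so there was no change of medium between readings. Blanking and working within the linear range justify the dilution correction, and an ordinary pipetting error in a fourfold dilution is far smaller than a sixth. The caps limit evaporation, which would raise absorbance anyway, and the drawer excludes light. Clear samples argue against gross aggregation. Some risk remains that particles have stuck to the tube walls, although the albumin coat makes that a less likely main cause. Absorbance alone therefore establishes the loss of colour more firmly than its mechanism.

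She should accept the result and report that the diluted particles retained about 83% of their absorbance at 700 nm after one day in the dark at room temperature, giving the buffer composition and the mean and spread of the three tubes. Partial breakdown of the pigment is the probable explanation and can be described as such. The figure applies to this preparation under these conditions, and it answers the question she asked, so the next step is to write it up without further experiments.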